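Repeat-length typing is meant to tell us which bacterial isolates make an active enzyme. A gene is scored as on whenever its single-base repeat preserves the reading frame. However, an in-frame length that adds one amino acid can abolish detectable activity, for unknown reasons, so the enzyme's product must be assayed.

Next-day viability staining is likewise meant to certify a freezing method. Stem cells in hydrogels can pass it, then falter in growth and secretion over the following days, probably because they were cooled too fast. Each test confirms one necessary condition and leaves the others unexamined.

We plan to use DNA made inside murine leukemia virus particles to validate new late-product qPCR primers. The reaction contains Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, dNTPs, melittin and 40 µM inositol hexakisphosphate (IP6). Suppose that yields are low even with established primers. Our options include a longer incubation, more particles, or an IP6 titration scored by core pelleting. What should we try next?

The titration would troubleshoot an output by measuring only one of its preconditions. Such a score can keep rising while a different requirement limits the result. Recovered cores are our equivalent of in-frame genes or viable cells. Following them would lead us to millimolar IP6, although synthesis falls above about 160 µM, and we might discard good particles as defective.

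The analogies cannot identify what is missing. In this system it is known to be millimolar ribonucleotides, which IP6 and dNTPs cannot replace, though the mechanism is unresolved.

1. Add neutralized ATP or CTP to 6.7 mM. GTP and UTP stabilize cores but are not substitutes.
2. Keep IP6 at 40–80 µM, and do not raise magnesium to offset chelation without testing.
3. Incubate for ten hours at 37 °C, alongside a reaction lacking ribonucleotides.
4. Purify the DNA and compare yields with established primers. The supplemented reaction should give markedly more.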